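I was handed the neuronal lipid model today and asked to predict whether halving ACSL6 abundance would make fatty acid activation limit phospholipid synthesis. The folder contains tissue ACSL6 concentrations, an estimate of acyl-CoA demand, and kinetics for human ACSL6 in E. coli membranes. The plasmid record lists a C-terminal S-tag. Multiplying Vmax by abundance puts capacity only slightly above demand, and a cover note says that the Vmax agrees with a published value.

My prediction hangs on that Vmax, and it describes an enzyme with an extended C-terminus. Such an extension can cost ACSL6 around ninety percent of its activity relative to an N-terminally tagged form without spoiling the assay. If real capacity is ten times higher, halving it leaves plenty, and I would be predicting a bottleneck that doesn't exist.

Does the published match help? Only if that enzyme ended at its native residue. I'll read the cloning methods.

I can't simply rescale, either. Support for tenfold is slim, labs don't all find the same thing, and Km could be affected too. I need our own check.

I'll request full-length ACSL6 with an N-terminal His tag and an immediate native stop, alongside untagged, original and empty-vector preparations, all grown separately. We'll subtract background, divide by monomer plus dimer detected with a single ACSL6 antibody, and refit both constants. The untagged values go into the model if there is any disagreement.

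Meanwhile, I'll run the model at current and tenfold capacity as a sensitivity check and mark the bottleneck question unresolved.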